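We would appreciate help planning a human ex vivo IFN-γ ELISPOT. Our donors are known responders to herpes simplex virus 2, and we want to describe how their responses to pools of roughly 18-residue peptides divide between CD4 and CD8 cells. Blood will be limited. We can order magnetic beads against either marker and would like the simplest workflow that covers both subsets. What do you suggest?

A hurried experiment could misstate the balance between subsets. Selecting CD4 cells on beads makes their response look too small. So does giving every well 3.3 µg/ml per peptide, while giving every well 0.33 µg/ml shrinks or erases the CD8 response. Conventional depletion of two separate aliquots works at the right doses, but doubles the blood you need.

Order M-450 anti-CD8 Dynabeads. For your responses, CD8 cells still carrying these beads perform about as well as CD4-depleted mononuclear cells. If you later change antigen or bead type, compare those two preparations before relying on that.

After counting, allow about five washed beads per expected CD8 cell and mix for 20 minutes at 4°C. Separate magnetically, keep the supernatant cells, and give the bead fraction two washes. Resuspend both at 5 million starting-cell equivalents per ml and load 100 µl per well.

Run the bead fraction for CD8 at 3.3 µg/ml per peptide and the supernatant cells for CD4 at 0.33 µg/ml. Develop after 24 hours, and report both subsets per 500,000 starting cells.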